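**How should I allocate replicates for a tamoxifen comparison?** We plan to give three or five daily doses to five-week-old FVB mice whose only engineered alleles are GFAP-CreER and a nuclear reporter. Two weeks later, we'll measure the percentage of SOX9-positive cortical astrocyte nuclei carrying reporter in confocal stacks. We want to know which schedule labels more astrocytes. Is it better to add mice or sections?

**Best answer.** Whenever one promoter defines the targeted cells, consider whether unsurveyed lineages could contribute to the outcome. GFAP-CreER can recombine in occasional skin endothelial cells. These cause no lesions with Pten/Trp53 deletion but give angiosarcomas when Ptpn12 is also lost, which is why mapping for tumour studies should include searching CD31-positive vessels.

To mislead you, though, such cells would have to enter your count or harm the animals. You identify astrocyte nuclei independently before reading the reporter, so endothelium enters neither numerator nor denominator, and no tumour suppressor is being deleted. Skin labelling may well occur without changing which schedule wins.

Favour more mice. Sample a few matched sections from each, score them blind, and calculate one percentage per animal. Set group size from the between-mouse variation and the smallest difference you care about, keeping your staining as planned.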